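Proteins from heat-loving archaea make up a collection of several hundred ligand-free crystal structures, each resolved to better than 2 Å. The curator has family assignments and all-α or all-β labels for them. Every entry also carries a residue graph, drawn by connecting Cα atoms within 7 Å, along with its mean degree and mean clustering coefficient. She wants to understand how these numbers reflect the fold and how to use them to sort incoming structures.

Start from the distances that generate the graph. Consecutive Cα atoms are about 3.8 Å apart, so the chain alone gives each interior residue two links and no triangles. With E links and N residues, mean degree is k = 2E/N. A residue with d neighbours has d(d−1)/2 neighbour pairs. If t of those are linked, its clustering is 2t/[d(d−1)], taken as zero for d below two. The residue average is C.

A helix brings residues two and three positions apart to about 5–5.5 Å, so admitting those distances closes many triangles. A sheet has similarly short contacts across strands, but most of its triangles need a side longer than 6 Å.

This suggests three regimes. At 5.0 Å, k is only 2–3, C nearly vanishes and the class order reverses. Near 5.5 Å, mainly helices have triangles. By 7 Å, both folds have them, so the stored values will overlap even though the measures can distinguish the folds.

The procedure follows. Regenerate unweighted graphs across 5.0–8.5 Å, retaining chain neighbours and spacing cutoffs closely between 5 and 6 Å. Fit a logistic regression on k and C at each. Select the cutoff with training proteins, then score each class on withheld families. Use the whole collection, since twenty per class can conceal overlap. State the width of the working window, and confine claims of overlap to the distances examined.

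Selecting links by chemistry makes the exact distance less critical. Given complete heavy atoms, admit only chain neighbours, hydrogen-bond donor–acceptor pairs in main or side chains (within 3.8 Å), hydrophobic residues' side-chain carbons (5.0 Å), oppositely charged side-chain nitrogens and oxygens (6.0 Å), and disulfide sulfurs (2.2 Å). Adjust the hydrogen-bond limit first.

The geometric account is likely rather than proven, and counting triangles separately in helices and sheets will check it. Neither construction sorts out mixed folds.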